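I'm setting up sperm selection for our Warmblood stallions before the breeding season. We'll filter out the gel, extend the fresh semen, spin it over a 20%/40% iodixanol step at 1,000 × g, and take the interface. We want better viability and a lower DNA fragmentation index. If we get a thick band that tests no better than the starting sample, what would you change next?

Best answer: Ask how many kinds of cell could finish at that one position. When a separation gives different things the same address, they look like a single population, usually the one you hoped for. Bacterial geneticists can miss an entire plasmid this way, because two DNA molecules of similar length form one gel band.

Your 40% layer stops nearly all stallion sperm, including the dead and DNA-fragmented ones. The band is thick partly because the cells you meant to discard are in it, and spinning longer won't drive them through a liquid denser than they are.

Keep the 40% as a cushion, and let 30% iodixanol (1.163 g/ml) do the sorting. That figure is empirical: most good stallion sperm are lighter, while damaged ones are concentrated on the heavier side. Extend the semen 1:1, then add an equal volume of 60% stock. From the bottom up, pipette 2 ml of 40%, 2 ml of your mixture and 2 ml of 20%. Spin at your planned force for 20 minutes at room temperature. Remove the top band, avoid the bottom one, and collect the middle band at the 20%/30% interface, expecting a little over half the sperm from a typical ejaculate.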